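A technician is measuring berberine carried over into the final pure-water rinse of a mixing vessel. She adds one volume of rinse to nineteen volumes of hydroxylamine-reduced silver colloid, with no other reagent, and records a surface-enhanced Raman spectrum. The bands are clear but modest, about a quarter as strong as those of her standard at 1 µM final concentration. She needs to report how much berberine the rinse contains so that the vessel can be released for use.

Measure dilutions of the rinse in fresh colloid before reporting anything.

Question 1. Why not simply scale from the standard?

Berberine itself aggregates the silver, so signal peaks near 1 µM, vanishes at 0.1 µM and is severalfold weaker at 10-100 µM. Her reading fits either side.

Question 2. What will tenfold and hundredfold dilutions show?

A dilute rinse loses its signal. An overloaded one holds steady or brightens, with the 700 nm extinction band strongest near the peak.

Question 3. What should she report?

She should read a dilution on the rising side against equally aged standards, then correct for all dilutions.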